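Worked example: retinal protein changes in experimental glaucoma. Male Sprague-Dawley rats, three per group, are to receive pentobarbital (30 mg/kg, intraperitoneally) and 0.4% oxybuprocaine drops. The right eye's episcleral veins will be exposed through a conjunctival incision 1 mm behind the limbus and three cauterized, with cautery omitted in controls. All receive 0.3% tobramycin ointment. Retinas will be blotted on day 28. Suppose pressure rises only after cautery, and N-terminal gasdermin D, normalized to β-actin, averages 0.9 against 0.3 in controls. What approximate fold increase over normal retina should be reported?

Report an increase of about threefold, since 0.9 divided by 0.3 is 3, and state that the comparison was with sham-operated eyes.

Those eyes were cut, dissected and medicated, so we should ask whether they can stand in for normal retina. For the ratio to understate the increase, the sham procedure would have to raise cleaved gasdermin D in the retina and keep it raised for four weeks. That is unlikely. The incision is in the conjunctiva, outside the sclera, and it neither opens the globe nor obstructs its venous drainage. Such a wound heals in roughly one to two weeks. Oxybuprocaine acts for minutes, and very little topical tobramycin reaches the back of the eye. With no pressure rise and no continuing injury, the control value of 0.3 is a reasonable estimate of normal retina on day 28.

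Both groups also receive the same anesthetic, incision, drops and ointment, so those treatments cannot account for the gap between them. What differs is the cautery and the pressure rise that follows it. Because the N-terminal fragment is the pore-forming part of gasdermin D, its increase is consistent with greater pyroptotic signaling.

With three rats per group, show the individual values and keep the figure round: retinal N-terminal gasdermin D was approximately three times the control level 28 days after cautery.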